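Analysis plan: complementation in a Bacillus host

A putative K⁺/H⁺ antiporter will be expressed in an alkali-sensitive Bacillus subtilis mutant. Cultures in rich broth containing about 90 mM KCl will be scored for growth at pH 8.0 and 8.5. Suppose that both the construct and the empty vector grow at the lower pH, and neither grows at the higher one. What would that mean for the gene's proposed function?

That outcome would leave the function undecided. In E. coli KNabc, a real antiporter can give the same pattern: 87 mM KCl lets negatives grow at pH 8.0, while pH 8.5 can stop positives too. In that host, omitting KCl at pH 8.0 cleanly separates the antiporters RDD and UmpAB from negatives. Whether Bacillus behaves likewise must be checked with controls.

We will therefore test empty vector, RDD and Halomonas alkaliphila NhaD, which carries Na⁺ but not K⁺. Precultures grown at pH 7.0 without added KCl to OD600 1.0 will be diluted 1:100 into 1.0% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris at pH 8.0, without added KCl or NaCl. Growth will be read after 24 hours at 37 °C.

We will require all three to grow at pH 7.0 and only RDD at pH 8.0, trying other pH or KCl levels if necessary. Once they separate, the candidate will be retested. Failure to grow will be reported only as no rescue, and growth will send it to a vesicle transport assay.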